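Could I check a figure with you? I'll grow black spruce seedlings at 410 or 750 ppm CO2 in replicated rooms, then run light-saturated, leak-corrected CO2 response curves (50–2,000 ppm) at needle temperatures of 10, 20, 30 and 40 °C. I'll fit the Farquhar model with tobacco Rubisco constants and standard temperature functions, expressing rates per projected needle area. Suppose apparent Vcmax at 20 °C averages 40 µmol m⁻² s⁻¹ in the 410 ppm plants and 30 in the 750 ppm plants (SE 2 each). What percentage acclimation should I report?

The fit gets Vcmax from the low-CO2 part of the curve, scaled by the assumed Rubisco constants. Spruce constants may differ from tobacco's, so both absolute values could be off. To change the ratio, though, that error would have to differ between treatments. You're comparing one species at the same needle temperature over the same CO2 range, and growth CO2 shouldn't appreciably alter the enzyme's kinetics, so the bias largely cancels.

That leaves (40 − 30)/40. Report a 25% downward acclimation of apparent Vcmax at 20 °C, per projected needle area, with a standard error of about 6 percentage points, taking your SEs as based on replicate rooms.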